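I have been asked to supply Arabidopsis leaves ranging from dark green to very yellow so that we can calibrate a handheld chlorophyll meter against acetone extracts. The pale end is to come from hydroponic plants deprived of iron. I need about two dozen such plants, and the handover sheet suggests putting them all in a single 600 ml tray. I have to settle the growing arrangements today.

I should give each plant 400 ml of solution that lacks only iron. That means twenty-four pots and 9.6 litres per fill, with manganese and zinc at their usual Hoagland levels.

The tray is appealing because so many roots would quickly strip out leftover iron. However, yellowing seems to depend partly on manganese and zinc coming in through the activated iron-uptake system. At 25 ml each, my plants would have a sixteenth as much of those metals available, and I would probably lose the pale end of the calibration. If pots are scarce, 100 ml each should still give obvious symptoms.

I will keep sulphate sufficient and refresh everything together, including iron-fed plants at the same density for the green end. After about ten days, I will take meter readings on leaves formed during treatment, then extract discs from the same spots in pure acetone in the dark.

The evidence behind these volumes is narrow, so I will check chlorophyll in a small density pilot before committing the whole batch.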